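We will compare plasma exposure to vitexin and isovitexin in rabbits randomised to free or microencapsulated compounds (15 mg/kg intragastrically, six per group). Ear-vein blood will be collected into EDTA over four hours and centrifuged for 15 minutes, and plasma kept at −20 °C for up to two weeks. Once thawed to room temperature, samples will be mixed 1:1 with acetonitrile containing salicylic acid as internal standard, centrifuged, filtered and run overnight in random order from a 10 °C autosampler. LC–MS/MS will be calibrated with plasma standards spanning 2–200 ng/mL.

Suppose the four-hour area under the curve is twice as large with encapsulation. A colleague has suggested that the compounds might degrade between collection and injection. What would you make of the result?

For degradation to create a twofold difference, samples from the free-compound group would have to lose half their analyte while those from the encapsulated group lost none, or suffer some equivalent imbalance. An equal fractional loss would lower both areas and leave their ratio unchanged.

There is little basis for such an imbalance. The capsule material stays in the gut, so the plasma from both groups contains the same molecules in essentially the same matrix. Large losses are also chemically unlikely. Vitexin and isovitexin are C-glucosides, whose carbon–carbon sugar linkage resists hydrolysis, and they lack the catechol group that makes some flavonoids oxidize readily. EDTA restrains metal-catalysed oxidation, two weeks at −20 °C is modest storage, and acetonitrile removes most enzyme activity before the cooled overnight wait. Random injection order spreads any remaining drift, including that of the internal standard, across both groups. Spiked plasma taken through the same storage and handling would document stability, but degradation is not a credible explanation for the difference.

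A separate consideration is the four-hour window. Encapsulation can change when absorption occurs, so a partial area need not give the same ratio as total exposure. This matters if concentrations are still substantial at the last sample, which the curves will show. If encapsulation prolongs release, truncation would more likely understate its advantage. In either case, the comparison within the measured interval remains valid.

The result should be read as approximately twice the plasma exposure over the first four hours with microencapsulation, consistent with improved oral bioavailability. The suggested degradation gives no good reason to discount it or repeat the study.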